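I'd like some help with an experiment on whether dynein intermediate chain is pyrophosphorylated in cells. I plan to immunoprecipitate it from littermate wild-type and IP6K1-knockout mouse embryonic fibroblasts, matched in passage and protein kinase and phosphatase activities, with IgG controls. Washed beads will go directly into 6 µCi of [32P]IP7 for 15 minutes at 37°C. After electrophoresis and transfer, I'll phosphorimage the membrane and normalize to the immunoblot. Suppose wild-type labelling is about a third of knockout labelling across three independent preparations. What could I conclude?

Back-labelling comes from work on ordinary phosphoproteins, where sites filled in the cell cannot accept label afterwards. It relies on the modification surviving isolation and on empty sites being equally reactive in both samples. IP7 labelling adds a requirement for magnesium and for serines already phosphorylated within an acidic region, typically by CK2. Native dynein intermediate chain has such a region, and pyrophosphoserine is relatively resistant to common protein phosphatases, so the material suits the method.

The main alternative is that wild-type protein carries less priming phosphate, since an unprimed serine is as unreactive as an already pyrophosphorylated one. To explain the result alone, priming would have to be about threefold lower. A site-specific difference is not strictly excluded, but one that large is unlikely in littermate cells matched for passage and for kinase and phosphatase activities.

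Labelling on beads also exposes co-precipitated proteins to IP7. However, a contaminant would have to be absent from the IgG control, migrate with the intermediate chain and dominate its signal, which is a much less likely explanation. Unequal recovery of the chain itself is covered by the immunoblot.

The result would therefore be good indirect evidence that dynein intermediate chain is pyrophosphorylated in cells in an IP6K1-dependent manner, with wild-type protein accepting less label because its sites are already occupied. If knockout sites are essentially empty and labelling is proportional to availability, roughly two-thirds of the primed, accessible sites are occupied in wild type. That is not a fraction of all dynein molecules, and identifying the residues directly would require mass spectrometry.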